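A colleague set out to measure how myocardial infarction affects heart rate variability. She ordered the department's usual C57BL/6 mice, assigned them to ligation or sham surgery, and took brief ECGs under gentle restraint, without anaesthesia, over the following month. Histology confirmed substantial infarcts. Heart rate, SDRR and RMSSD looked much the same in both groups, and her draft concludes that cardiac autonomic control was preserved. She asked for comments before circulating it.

Her conclusion does not follow, because these mice had very little variability to lose. A restrained C57BL/6 mouse has a fast, regular heartbeat, probably from sympathetic predominance, and even extensive damage may barely move SDRR or RMSSD. C57BL/6 × 129/Sv hybrids begin some three to four times higher and drop by roughly 60–80%. Both finish at a similar level, so the starting value decides whether an effect is visible.

The steady heart rate offers no reassurance either. Chronic infarction slows the heart's intrinsic rhythm, which may conceal increased sympathetic drive.

I would describe the result as inconclusive and repeat the work as follows.

1. Obtain F1 hybrids such as B6129SF1/J, three to six months old. Include both sexes, since sex seems to matter far less than background.
2. Budget for about half to die after infarction. Start with 2.5 males or two females per survivor wanted, then adjust to local mortality.
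3. Before operating, acclimatise as intended and collect ten-minute ECGs from hybrids and a few C57BL/6 mice. Look for a severalfold hybrid advantage, and use the spread to calculate group sizes.
4. Record before and ten minutes after atropine at 0.5 mg/kg plus propranolol at 1 mg/kg, given intraperitoneally. The strains should converge. RMSSD roughly halves in both, so a decrease alone does not show suitability.
5. Test infarcted mice against shams at 3, 7, 14 and 28 days. Leave out the first postoperative day, when surgery and buprenorphine distort the recordings.

She should treat the pilot as a real test of this advice. The infarction evidence rests on a single laboratory, without sham controls and with transgene differences between lines, and other groups' findings vary. She should therefore power for a smaller fall than the one quoted. Her existing hearts may still be perfectly useful for studying remodelling.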